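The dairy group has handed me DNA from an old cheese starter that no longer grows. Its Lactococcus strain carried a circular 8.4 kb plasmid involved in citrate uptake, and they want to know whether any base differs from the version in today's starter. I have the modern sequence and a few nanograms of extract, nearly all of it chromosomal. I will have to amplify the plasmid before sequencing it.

Back-to-back outward primers would overwrite about 50 old bases with modern oligo sequence. I will instead face two primers toward each other in unique sequence, with nonoverlapping sites and 5′ ends about 130 bp apart.

My instinct says the little amplicon will take over. With PrimeSTAR GXL, however, such a pair also makes the entire circle plus the overlap, nearly as efficiently as outward primers. That product, about 8.53 kb here, contains an internal copy of both binding sites.

Each 10 µL gets GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and 1 ng extract. After 30 seconds at 98°C, I will run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

I will sequence the upper band from a 0.7% gel, assemble it, trim terminal primers and merge the duplicated ends. Each binding site gets called from reads extending past that primer's 5′ end. Recovering variants there is inferred from geometry, so I will check mixed calls with separate flanking primers.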